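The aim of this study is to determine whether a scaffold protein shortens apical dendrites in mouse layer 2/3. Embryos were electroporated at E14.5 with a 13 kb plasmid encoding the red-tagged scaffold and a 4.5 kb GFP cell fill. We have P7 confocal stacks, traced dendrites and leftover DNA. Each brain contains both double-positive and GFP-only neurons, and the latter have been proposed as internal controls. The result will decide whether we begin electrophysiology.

The natural first analysis compares dendrite length between double-positive and GFP-only cells. However, those groups probably differ in birthdate even if the scaffold does nothing. Small, supercoiled DNA appears to penetrate farther from the ventricle, reaching older, departing cells. Large DNA mainly enters surface progenitors, whose later-born neurons settle nearest the pia. Contrary to what dilution predicts, scaffold-positive cells should be younger and more superficial, which alone could shorten their apical dendrites.

1. We will first measure every soma's distance from the pia and calculate GFP-only minus double-positive mean depth within each brain. Delivery alone could give a few tens of micrometers, with broad overlap. Animals will be the replicates, since field strength and embryo age make absolute depths incomparable.

2. The decisive comparison will use new animals given mobility-matched plasmids. We will pad GFP to 13 kb and pair it with either the scaffold or an inert 13 kb red reporter. Adjusting the existing data for depth is insufficient, because the scaffold might itself alter position.

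3. We will run every preparation uncut on a gel, require similar supercoiled fractions and handle stocks cold.

4. Mixtures will be equimolar, with mass proportional to length and total DNA at or below about 4 µg/µL. Here we will use 1.5 µg/µL each. Equalizing the original pair's molarity would leave its bias intact.

5. We will confirm that the matched inert pair co-expresses without an offset, and swap fluorophores because deeper cells are generally dimmer and can be misclassified.

6. We will then compare dendrite length between double-positive scaffold and control neurons, using one mean per animal and balancing conditions across litters.

The evidence for this bias comes from few brains and is stronger for size than supercoiling. No formula predicts the offset, so an inert 4.5 kb and 13 kb pilot will estimate ours. Electrophysiology will proceed if shortening persists after matching.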